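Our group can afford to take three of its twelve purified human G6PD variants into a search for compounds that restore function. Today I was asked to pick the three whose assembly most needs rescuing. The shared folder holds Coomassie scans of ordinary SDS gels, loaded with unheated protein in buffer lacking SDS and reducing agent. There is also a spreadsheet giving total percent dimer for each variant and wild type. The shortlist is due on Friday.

My shortlist depends on which direction counts as bad. If I take the three lowest dimer totals, I could spend the budget on the healthiest proteins. Working G6PD comes apart on these gels, leaving around 70% monomer. Severe variants that bind structural NADP+ poorly survive as a slower, dysfunctional dimer. I need to go back to the individual bands.

1. I will check that incubations matched, because buffer and ligands shift assembly. For reruns I can use 850 nM protein in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C, with wild type and defective K403Q as controls. The 70% figure comes from Western blots, so I need our own Coomassie baseline.

2. I will draw separate boxes around the top, middle and bottom bands near 116 kDa, plus the monomer. Each fraction is its background-corrected intensity divided by the sum of all four. This matters most, because the spreadsheet buries the slow band in a total.

3. Using at least three independent runs, I will test each fraction against wild type by one-way ANOVA with Dunnett's test.

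4. Variants with more top dimer and less monomer become candidates, with the most top dimer first. That order is provisional, as evidence for a graded relationship is thin. Those resembling wild type stay tied until I have specific activity and thermostability, since milder defects often look normal.

5. I will verify that the mobility difference vanishes after full denaturation. Other labs have had mixed results, and gel fractions are not solution populations, so I will also run activity assays and size-exclusion chromatography, looking for low activity and missing tetramer.

I will nominate up to three confirmed candidates. I should also warn the group to judge rescue by recovered activity, since a compound that increases total dimer might only be holding the faulty form together.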